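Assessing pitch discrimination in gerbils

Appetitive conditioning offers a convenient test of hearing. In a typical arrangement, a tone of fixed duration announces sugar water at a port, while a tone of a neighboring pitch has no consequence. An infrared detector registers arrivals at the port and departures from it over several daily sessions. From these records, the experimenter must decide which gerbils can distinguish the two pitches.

Report port entries, percentage occupancy and reversed latency (tone duration minus time to first entry), together with an individually fitted summary. Animals trained alike may respond by revisiting, remaining or arriving promptly, and may switch during training. Occupancy alone can therefore make good hearing look poor.

To obtain the summary, pool one gerbil's trials across pitches and sessions, z-score each measure, and calculate first principal component scores, with stronger approach positive. Refit for every gerbil and compare pitches. Support for this summary remains limited, so verify it against each animal's raw curves.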